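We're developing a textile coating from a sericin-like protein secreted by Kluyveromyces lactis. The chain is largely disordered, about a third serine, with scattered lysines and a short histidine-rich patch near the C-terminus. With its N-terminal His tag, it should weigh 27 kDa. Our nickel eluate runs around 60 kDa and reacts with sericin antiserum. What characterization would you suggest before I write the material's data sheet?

I would establish how much of the chain you have. A cut after one of those lysines could separate the tag from a piece carrying both the histidine patch and many O-mannosylated serines. The sugars could make that piece run at 60 kDa, and the patch could hold it on nickel even in guanidine. That binding route is probable but unproven, and you could check it by mutating the patch.

Begin with Edman sequencing of all the major bands, watching for overlapping starts. Allow roughly 110 Da for each residue from the start to the construct's end to get the maximum polypeptide mass.

Next, run anti-His beside your antiserum, and do the same with a C-terminally tagged version. A band showing only the C-terminal tag suggests N-terminal loss. Look for the small missing piece on a stained gel.

Confirm carbohydrate by periodic acid–Schiff staining and broad-specificity α-mannosidase treatment, with enzyme alone as a control, but don't read length from the shift. The data sheet should say "may be truncated" until you have verified both termini.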